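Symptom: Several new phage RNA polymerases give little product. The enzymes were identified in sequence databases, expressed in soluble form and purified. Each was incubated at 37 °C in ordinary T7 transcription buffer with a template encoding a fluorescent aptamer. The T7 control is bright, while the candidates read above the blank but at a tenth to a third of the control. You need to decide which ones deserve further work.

Most people first add more enzyme or adjust magnesium in the same buffer. Spend those reactions on pH 6.5 instead. Some phage polymerases, even relatives of T7 and SP6, peak sharply there, and T7 buffer can understate their output about two- to sixfold. Going down only to 7.0 can miss most of the gain, while jumping to 6.0 can overshoot it.

1. Check that each promoter reflects a consensus of motifs upstream of several genes in its own genome. A fixed window before the capsid gene may truncate it.
2. Rerun every candidate and T7 at pH 6.5 and 7.5, adding 6.0 and 8.0 if possible. Stay at 37 °C unless the phage's origin suggests cooler conditions.
3. Use 40 mM MES at 6.0–6.5 and HEPES at 7.0–8.0, because Tris buffers poorly below 7. Measure pH at reaction temperature with NTPs and magnesium present. Compare two buffers at one pH to reveal buffer effects.
4. Before discarding a weak but active enzyme, titrate from pH 6 to 9 in half units, extending the range if an endpoint wins. Then refine promoter, temperature and magnesium.
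5. Dilute all reactions into one neutral dye buffer, since pH also affects the aptamer. Divide each candidate's best blank-subtracted signal by T7's best.
6. Confirm with purified RNA mass and a denaturing gel at your intended length. Usable yield is total yield multiplied by the full-length fraction. If double-stranded RNA matters, measure it too, including T7 at matched pH.

The evidence for acidic optima is narrow, and their frequency and mechanism are unknown, so let step 2 show whether your enzymes benefit. If your process requires a fixed pH, rank them at that pH.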